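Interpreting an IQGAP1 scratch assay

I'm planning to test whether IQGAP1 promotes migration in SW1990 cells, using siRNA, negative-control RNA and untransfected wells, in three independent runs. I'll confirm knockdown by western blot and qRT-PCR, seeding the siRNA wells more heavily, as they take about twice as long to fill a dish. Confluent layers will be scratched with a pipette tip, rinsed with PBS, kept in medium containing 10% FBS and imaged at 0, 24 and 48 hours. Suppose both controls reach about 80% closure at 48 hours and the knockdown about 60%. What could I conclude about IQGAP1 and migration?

I need to ask what differs between these wells besides their ability to move. The negative-control RNA accounts for transfection stress, and its agreement with untransfected cells is reassuring. But the knockdown cells take about twice as long to fill a dish, which already points to slower division or poorer survival.

Does heavier seeding cancel that? It gives me confluent layers at time zero, but does nothing to equalise growth afterwards. In 10% FBS, cells released from crowding at the scratch can divide throughout the 48 hours, adding cells to the edge and helping the sheet expand. The controls will get more of that help.

Is the effect big enough to matter? If I assume, roughly, that controls double every one to two days, they could increase two- to fourfold where space permits, against about 1.4- to twofold for cells growing at half the rate. Crowding will reduce both figures, and not every new cell enters the gap. Still, I only need to explain 20 percentage points, a quarter of the control closure. The growth difference could plausibly supply much or all of that. The 24-hour images would be less affected, but not free of it, and the blot and qRT-PCR establish only that the knockdown worked.

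I could conclude that IQGAP1 siRNA slows wound closure, but not that IQGAP1 promotes migration. It may well do so, but 60% against 80% cannot separate that from the growth defect. I would repeat the assay with division blocked in every group, using a tolerated mitomycin C pretreatment, confirm arrest by EdU and comparable viability, and measure over about 12–24 hours. A deficit that persists, ideally supported by slower movement of individually tracked cells and by a second siRNA or rescue, would support a role in migration.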